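Why would a laboratory method overlook something that is really there? Researchers who clone a balanced collection of synthetic DNA into bacteria can find many designs depleted afterwards. Nobody has settled why, and examining more colonies barely helps.

Parasitologists testing reptile blood face a related difficulty. Their primers for the parasite Hepatozoon can copy a relative more readily, so an animal carrying both appears to have only the relative. Each method changes the mixture that it is meant to report.

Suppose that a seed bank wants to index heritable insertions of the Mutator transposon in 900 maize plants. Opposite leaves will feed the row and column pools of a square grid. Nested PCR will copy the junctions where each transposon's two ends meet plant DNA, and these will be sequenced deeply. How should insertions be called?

Here too, assorted sequences are copied before being counted, so disfavoured ones will seem rare or absent. An awkward junction is the counterpart of the overlooked parasite, and demanding two strong junctions would erase real mutants from the index.

Junction recovery is extremely uneven, probably for reasons of local sequence, leaving perhaps a quarter of sites with one visible end. Fortunately, each insertion's recovery is consistent from pool to pool. The bank should sum whichever ends appear, adjust for pool totals, and set a low threshold from unrelated pools. It should then call sites that clear this threshold in exactly one row and one column, because inherited insertions reach both leaves, whereas those arising during growth should reach only one.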